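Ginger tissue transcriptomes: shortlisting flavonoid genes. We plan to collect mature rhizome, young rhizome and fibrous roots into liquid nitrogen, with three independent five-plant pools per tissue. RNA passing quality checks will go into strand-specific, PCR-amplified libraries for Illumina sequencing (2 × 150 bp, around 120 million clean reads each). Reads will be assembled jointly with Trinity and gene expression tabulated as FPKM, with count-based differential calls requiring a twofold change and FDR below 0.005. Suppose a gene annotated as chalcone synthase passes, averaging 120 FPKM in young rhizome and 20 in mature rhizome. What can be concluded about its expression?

The obvious reading is that this transcript is about six times as abundant in young rhizome as in mature rhizome, a log2 difference of roughly 2.6.

FPKM is a relative measure, so a few very abundant storage transcripts in mature rhizome could depress the values for every other gene. To explain a sixfold gap, however, they would have to take up more than four-fifths of the mature libraries while being scarce in the young ones. The differential call also rests on counts, for which standard normalisation largely corrects such shifts in composition. Sampling noise is an equally poor explanation: both values are well above the detection limit at this depth, and the gene passed a strict threshold across three independent pools per tissue.

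The reading holds. This putative chalcone synthase gene is expressed at a significantly higher level, about sixfold, in young than in mature rhizome, and it belongs on the shortlist of flavonoid genes.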